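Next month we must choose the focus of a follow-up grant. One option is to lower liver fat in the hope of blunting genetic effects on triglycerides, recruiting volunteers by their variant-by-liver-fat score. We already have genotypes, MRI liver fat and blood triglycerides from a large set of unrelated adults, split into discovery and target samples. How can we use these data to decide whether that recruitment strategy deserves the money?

Before ranking any volunteers, test your interaction score in a product with a polygenic score for liver fat. Liver fat is heritable, and triglycerides might modify its genetic effects. A product using the MRI value would then have triglycerides built into it. It could replicate, withstand robust standard errors and still send your grant after the wrong trait.

Standardize both traits. In discovery, obtain weights for S_add and S_int from triglycerides ~ variant + liver fat + variant×liver fat, and weights for S_liver from liver fat ~ variant, adjusting both for covariates. Standardize the scores in the target sample, establish that S_liver predicts liver fat, and evaluate the product in:

triglycerides ~ S_add + measured liver fat + S_int + S_int×S_liver + covariates

Then run the mirror analysis, with fresh scans and correction for both directions.

Favor the proposal if only the forward test is significant and simulations on your genotypes show that the reverse had reasonable power. Reconsider if only the reverse is significant. Two signals may mean mutual modification. This approach has mostly simulation support, and even a clear asymmetry does not prove that lowering liver fat will work.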